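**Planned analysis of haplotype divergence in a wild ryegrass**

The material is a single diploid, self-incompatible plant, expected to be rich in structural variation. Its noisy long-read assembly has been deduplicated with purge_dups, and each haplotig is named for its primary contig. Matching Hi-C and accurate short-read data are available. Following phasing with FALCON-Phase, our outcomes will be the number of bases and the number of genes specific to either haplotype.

**Placement.** Both outcomes would be biased by default placement, which drops any haplotig sequence outside the outermost alignments. We will therefore modify the placement conversion script to give each placed haplotig a start of zero and an end equal to its length, using the alignment only to position it on the primary. We will omit the modification only if our installed version proves to lose little.

**Acceptance checks.** Before Hi-C mapping, minced and unplaced sequence must together account for nearly all input bases. Merqury will be run before phasing and afterwards on the two phases combined. Appreciable growth in missing k-mers at half the homozygous depth will halt the analysis until explained. Duplication will be assessed within each phase.

**Outcomes.** Differences will be called between unzip-style haplotigs and the phased primary assembly. Pseudohaplotypes will serve only for scaffolding and annotation, as their copied primary segments imitate homozygosity. Gene absences will require confirmation by coverage and reads crossing the breakpoints.

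**Limitations.** The modification has had little validation, and keeping an end does not establish its position or phase.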